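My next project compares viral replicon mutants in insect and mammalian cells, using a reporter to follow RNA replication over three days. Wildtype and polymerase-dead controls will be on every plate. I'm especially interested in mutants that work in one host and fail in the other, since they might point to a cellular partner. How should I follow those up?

The usual first move is a host-factor screen, but that assumes the signal comes from your mutant. In mosquito cells, wildtype can overrun a chikungunya double-alanine replicon within three days, unnoticed by either of your controls. That makes your system worth checking.

Take RNA from reporter-positive cultures at 48 to 72 hours, run RT-PCR across the mutation, and inspect Sanger traces for wildtype peaks. Include input RNA and a reaction without reverse transcriptase. Screen for partners only with mutants that keep their substitutions, lack compensatory changes and accumulate clearly more RNA than the dead control.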